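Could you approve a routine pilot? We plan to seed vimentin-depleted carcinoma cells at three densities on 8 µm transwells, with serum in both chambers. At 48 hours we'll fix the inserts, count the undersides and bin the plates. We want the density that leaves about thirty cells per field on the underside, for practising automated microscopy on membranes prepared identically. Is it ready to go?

You'll be counting only what stays attached, which misleads whenever the survivors of a collection step are taken to represent everything that arrived. In a long assay like yours, cells can cross and then fall into the well, and vimentin depletion can increase that loss. Anyone measuring crossing would need to count the lower well too.

Your question, however, is how many cells will be on the membrane when it reaches the microscope. Those that fall off will be missing from your practice membranes just as they are from the pilot, so the underside count is exactly the quantity you need. Go ahead, and choose the density closest to thirty per field.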